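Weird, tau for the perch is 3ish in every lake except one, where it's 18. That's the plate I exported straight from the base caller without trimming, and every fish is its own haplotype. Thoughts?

That 18 is almost certainly base-calling error from the untrimmed reads. Noisy ends give each fish its own false mutations, and just seven or eight per read would take tau from 3 to about 18.

1. Look at where the variable sites fall in the alignment. Singletons, Ns and gaps piled into the first 30 to 50 bases and the tail confirm it.
2. Go back to the traces, remove primers and trim at about Q20, using the same procedure as for the other lakes. Assemble both directions if you have them.
3. Realign with the other lakes and cut everything to the same window, since tau scales with sequence length. Check remaining singletons against the chromatograms and, if the marker is coding, translate it to catch frameshifts.
4. Rerun the analysis. Shared haplotypes should reappear, and I'd expect tau to fall close to the others.

If differences persist through the middle of the reads, look for double peaks or weak signal and resequence those fish. If clean reads instead fall into two distinct groups, BLAST one from each, as you could have mixed lineages from stocking or natural contact, and tau would then not date an expansion.

Keep the trimming settings with your export routine so that every plate gets the same treatment.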